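The kinase Akt binds only a tiny share of the cell's TSC protein complexes. Their composition can change substantially, yet a sample of all TSC complexes looks unaltered. The effect appears when the Akt-bound ones are collected separately. Measuring responsive and unresponsive members together makes a large, selective change seem negligible.

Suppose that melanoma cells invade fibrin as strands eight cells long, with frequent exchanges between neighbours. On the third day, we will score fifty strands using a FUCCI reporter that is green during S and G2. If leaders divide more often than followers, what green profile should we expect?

Green likewise gathers two groups into one sample, with G2 corresponding to the bound complexes. Its S cells could dilute a frontal G2 excess or, unlike the untouched complexes, actively offset it. The profile might therefore be almost flat, wrongly suggesting that leaders divide no faster.

This can happen in breast cancer strands, where cells replicate behind and advance during G2, giving leaders the most divisions but the least EdU labelling. Laboratories do not all agree, so melanoma requires a direct check.

Divide the G2 fraction (cytoplasmic cyclin B1 without phospho-histone H3) by the EdU fraction at each rank. Drift should raise this ratio towards the tip. Next, fix immediately after pulses of 15 to 120 minutes: older, unlabelled G2 cells should lie furthest forward. Confirm division rates by live counts per cell-hour.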